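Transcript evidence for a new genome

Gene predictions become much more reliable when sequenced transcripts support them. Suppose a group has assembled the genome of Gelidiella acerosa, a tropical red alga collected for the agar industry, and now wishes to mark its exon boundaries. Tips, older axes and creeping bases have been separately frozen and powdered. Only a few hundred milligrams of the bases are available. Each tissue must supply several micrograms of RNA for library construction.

The extraction chemistry should be chosen by algal group. For an agar producer, begin with a standard plant kit that lyses in guanidine and captures RNA on silica. Vortex 150–200 mg of powder into the lysis buffer before it thaws, centrifuge away the debris, and mix the clear liquid with ethanol as directed. Bind, wash, dry and elute without pausing, and include a DNase digestion.

Fear of clogged columns leads many workers to CTAB and lithium chloride. Here that precaution commonly sacrifices three quarters or more of the obtainable RNA and tends to worsen its integrity. Kits marketed for polysaccharide-rich plants can also yield very little. The probable reason is that these algae need rapid protection from RNases more than elaborate cleaning. Brown algae, laden with phenolics and alginate, are where CTAB repays the effort.

The rule has a narrow evidence base and should not be extended to carrageenan producers such as Chondrus without comparing both chemistries. Test three aliquots of the most plentiful tissue, looking for sufficient yield and a 28S/18S ratio no lower than 1.0.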